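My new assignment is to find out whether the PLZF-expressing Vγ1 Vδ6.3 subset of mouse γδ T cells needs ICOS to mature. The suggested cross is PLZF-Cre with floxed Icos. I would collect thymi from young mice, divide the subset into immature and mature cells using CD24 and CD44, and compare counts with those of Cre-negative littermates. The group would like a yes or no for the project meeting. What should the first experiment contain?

A "no" would mean something only if the cells had matured without ICOS. It's tempting to assume that they lose it as soon as they express PLZF, but that reasoning fails for Il2rb in iNKT cells. There, PLZF-Cre deletion is late and incomplete, some receptor persists, and the populations are normal despite a severe germline phenotype. I don't know that Icos in γδ cells behaves likewise, so I'll begin by following the protein in a few mice.

First, I'll stain conditional and littermate thymocytes together for TCRγδ, Vγ1, Vδ6.3, CD24, CD44 and ICOS. A tube lacking only the ICOS antibody will give me the background in each gate.

Second, I'll keep immature, intermediate and mature cells separate. This matters most, since good depletion in mature cells could disguise normal expression during the step I'm asking about.

Third, I'll take median intensities and calculate residual ICOS as (conditional − background) / (littermate at the same stage − background). Zero means no detectable protein, and one means no loss. Where the littermate signal is itself near background, I'll skip the ratio.

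Fourth, I'll inspect the distributions for a positive shoulder. If the allele has a deletion reporter, I'll also track it by stage and compare marked with unmarked cells in each animal.

Fifth, I'll breed Cre-only controls for the counts. A clear deficit against both control groups would show that ICOS matters even with partial deletion.

If nearly all cells lose ICOS before maturing, I'll run the full cohort and read it as a true knockout for that step. If ICOS persists and counts are normal, I'll tell the group only that this much loss is tolerated, and try mixed Icos-null and wild-type marrow chimeras next.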